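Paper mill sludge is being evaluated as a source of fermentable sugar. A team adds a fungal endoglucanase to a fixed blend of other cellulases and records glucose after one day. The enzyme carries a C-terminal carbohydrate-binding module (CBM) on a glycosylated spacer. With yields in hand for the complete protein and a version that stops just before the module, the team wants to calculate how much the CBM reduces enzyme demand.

Above all, add a construct that lacks the spacer as well as the CBM. The need follows from how the yields arise.

Suppose that reaching a chosen yield takes a molar dose C of the bare catalytic domain. Attaching the spacer multiplies that requirement by a factor p, which exceeds one if the spacer is a hindrance. Attaching spacer and CBM together divides it by a factor b. Then:

D(with spacer) = pC

D(complete) = C/b

D(with spacer)/D(complete) = pb

The team's comparison gives only the product. A spacer that doubled enzyme demand would double the apparent value of the CBM. Measuring C separates the factors, as follows.

1. Produce all three proteins in one host. Use a structural model to end the shortest a few residues after the catalytic domain's last helix, before the Ser/Thr-rich segment. A tight cut may reduce stability and make C misleadingly large.

2. Determine melting temperatures and hydrolyze well below the lowest. Add residues back if the shortest protein is unstable in the assay.

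3. Measure activity per mole on soluble substrate and on sludge. Good soluble activity does not establish that p equals one, and dosing should be by moles.

4. Titrate each protein into the fixed blend over a hundredfold range or more, with closely spaced low doses. Interpolate the doses giving equal glucose after one day.

5. Calculate b = C/D(complete) and p = D(with spacer)/C. Repeat at several yields with error estimates, since flat curves magnify small errors.

6. Report both, leading with b if p is clearly above one. If p is near one, either truncation tells the same story.

Even b describes CBM and spacer together, and a free-ended spacer may behave differently from a tethered one. Reports of spacer penalties are inconsistent, and CBM benefits can shrink at high solids, so check both factors at the mill's intended loading.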